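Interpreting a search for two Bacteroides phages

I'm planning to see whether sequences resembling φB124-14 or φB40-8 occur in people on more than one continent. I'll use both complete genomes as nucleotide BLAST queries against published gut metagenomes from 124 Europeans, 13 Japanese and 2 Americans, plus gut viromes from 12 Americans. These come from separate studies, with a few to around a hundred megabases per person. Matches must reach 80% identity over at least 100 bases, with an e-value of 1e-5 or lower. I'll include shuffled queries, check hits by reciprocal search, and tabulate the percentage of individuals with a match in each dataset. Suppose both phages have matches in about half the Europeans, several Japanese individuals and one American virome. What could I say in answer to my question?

Let's follow a piece of phage DNA from stool to our table. It starts in a free particle or inside a bacterium. A virome preparation discards most cells, while a whole-community preparation may lose free particles and dilutes the remainder with bacterial DNA. Our fragment then has to be sequenced and, in assembled datasets, survive assembly. With a few to a hundred megabases per person, the opportunity for detection varies by tens of times, easily enough to explain the different percentages. But these losses hide sequences that are present. They can't create the positive matches that our question depends on.

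Next, the fragment has to pass BLAST. A match of 80% over at least 100 bases of ordinary sequence is very unlikely by chance, and the shuffled queries and reciprocal searches guard against spurious or better-explained hits. It could still come from a module shared with another phage or a prophage, and because our two phages are related, one fragment may count for both. That would matter greatly if we claimed to have found either intact phage. We're asking only about resembling sequences, so it doesn't overturn the answer. Mapping the hits along both genomes will show how extensive the resemblance is.

Finally, each person becomes a positive or a negative. To lose the finding of more than one continent, we would need all the Japanese positives and the American one to be false, which is unlikely after those checks.

So we can say yes: sequences resembling both phages occur in human gut samples from Europe and Asia, with a single detection providing thinner evidence for North America. We should report the percentages as detection rates in each dataset, alongside sequence amount and sample type. They don't establish that carriage is commoner in Europe, or that people without matches lack these sequences.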